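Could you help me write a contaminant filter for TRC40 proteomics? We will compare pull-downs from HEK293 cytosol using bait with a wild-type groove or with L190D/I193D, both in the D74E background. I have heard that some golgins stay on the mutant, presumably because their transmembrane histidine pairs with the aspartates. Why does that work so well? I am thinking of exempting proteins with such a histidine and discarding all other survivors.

Most people would first discard everything that the mutant retains, and your exemption only partly repairs that filter. The aspartates reduce most clients, leave golgin-84 about unchanged, and enrich CASP and giantin. Lysines at the same positions substantially reduce golgin-84 binding but still enrich CASP.

The reason is less secure than you assume. All three have a central transmembrane histidine, and attraction to the aspartates could explain golgin-84, but it fails to explain CASP. TRC40 might instead grip their coiled coils, with the lysines interfering indirectly. A histidine is therefore an unsafe basis for deciding which proteins to keep.

Have the filter define background from empty vector and flag every aspartate survivor above it. Blot those proteins in parallel pull-downs with empty vector, D74E, D74E/L190D/I193D and D74E/L190K/I193K, without detergent or crosslinker. Normalize to bait and confirm that Stx5 drops with the aspartates. Record loss with either mutant as groove-sensitive, and retention with both as tentative evidence of another site. Remove the histidine exemption and keep all flagged proteins pending those blots.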